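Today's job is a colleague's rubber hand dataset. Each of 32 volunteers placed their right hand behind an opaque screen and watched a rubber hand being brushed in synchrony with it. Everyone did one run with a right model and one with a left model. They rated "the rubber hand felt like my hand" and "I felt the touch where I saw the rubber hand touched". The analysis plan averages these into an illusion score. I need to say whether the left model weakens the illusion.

I should use the planned average and compare the two models with a paired t-test.

I did pause over combining touch with ownership. That causes trouble when people can see their real hand being brushed next to the rubber one. In that arrangement, they may feel touch on both hands about as strongly whichever model is used, although the wrong-sided one feels less like theirs. Including a touch-on-both-hands item can then mask the effect of side.

Our volunteers had their real hand behind a screen. This is the classic illusion, where touch is felt mainly on the rubber hand, and our touch statement asks about that relocation. Nothing in the score measures duplicated touch, so I have no reason to import a prediction from the other arrangement or rewrite the plan.

I will average the two ratings within each run, subtract left from right for each volunteer, and divide the mean difference by its standard error. That gives t on 31 degrees of freedom. My colleague will get the test, the mean difference and its 95% confidence interval.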